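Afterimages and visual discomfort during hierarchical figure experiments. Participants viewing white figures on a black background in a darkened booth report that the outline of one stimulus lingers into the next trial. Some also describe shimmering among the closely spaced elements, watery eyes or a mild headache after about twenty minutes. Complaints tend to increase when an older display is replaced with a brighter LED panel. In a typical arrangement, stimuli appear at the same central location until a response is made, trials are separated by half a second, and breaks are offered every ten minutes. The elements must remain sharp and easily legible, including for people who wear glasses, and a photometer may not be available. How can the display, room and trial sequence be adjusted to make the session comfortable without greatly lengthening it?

The likeliest cause is bright, high-contrast figures repeatedly hitting the same spot in dark-adapted eyes.

1. Use dark grey figures on mid-grey, with soft room lighting.

2. Lower the brightness until a white screen resembles paper beside it. If a waved pencil looks strobed, the backlight flickers, so raise brightness and darken the colours instead.

3. Show figures for about 200 ms, vary position by a degree, and leave 800 ms blank after responses.

4. Space elements at least one element width apart to reduce shimmer, keeping native resolution for sharpness.

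5. Give 20-second breaks every four minutes to blink and look away.

Pilot a full session, including glasses wearers, and stop if headaches develop. If complaints persist, swap the monitor. Then fix the settings, since duration and spacing affect global advantage.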